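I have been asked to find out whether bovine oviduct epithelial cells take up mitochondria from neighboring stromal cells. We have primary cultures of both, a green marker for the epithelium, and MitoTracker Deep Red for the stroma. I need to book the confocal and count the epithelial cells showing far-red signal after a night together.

I need to stain a day before mixing. Freshly rinsed donors still release dye, which could light up the epithelium's own mitochondria and pass for uptake. After labeling, I will rinse with PBS, wash five times with medium, and leave the stromal cells attached in dye-free medium for 24 hours. At harvest, I will wash the pellet twice. That interval has support from only a few cell types, so I will check that epithelium kept overnight beneath these donors in a 0.4 µm insert stays as dark as with unstained donors.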